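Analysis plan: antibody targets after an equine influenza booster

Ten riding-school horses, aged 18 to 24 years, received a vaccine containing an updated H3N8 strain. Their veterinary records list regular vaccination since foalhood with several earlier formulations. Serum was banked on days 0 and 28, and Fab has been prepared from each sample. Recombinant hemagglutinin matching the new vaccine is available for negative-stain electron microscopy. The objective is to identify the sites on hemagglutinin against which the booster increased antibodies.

Boosting will be assessed on a panel of current and older hemagglutinins. Memory B cells bind with many receptors at once, so the new vaccine can recall cells that recognize it only weakly. Their monovalent Fabs may fall off the vaccine antigen during purification while remaining on a strain like the one that primed the horse. A vaccine-only map could therefore undercount boosted sites, and extra Fab would not prevent that loss.

**Antigens.** We will use the veterinary records to select two older strains, including one from the earliest vaccinations, and express their trimeric ectodomains alongside that of the current strain.

**Design.** Both bleeds will be complexed with each antigen, giving six complexes per horse. Antigens will be kept separate because they are indistinguishable in stain. Day 0 complexes on the older strains are mandatory, since longstanding antibodies would otherwise be mistaken for boosted ones.

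**Preparation.** About 500 µg of Fab/Fc digest will be incubated with 10 µg of antigen for 16–20 hours at room temperature. Complexes will be purified by size exclusion and stained promptly at about 20 µg/mL, with matched delays.

**Imaging.** We will collect 100,000–400,000 particles per complex, estimate occupancy from side views, and resolve adjacent epitopes by three-dimensional classification.

**Primary outcome.** Days 0 and 28 will be compared within each antigen. A horse's boosted set will comprise all sites that appeared or increased on any antigen. Counts depend on affinity as well as abundance and will not be treated as titers. Unseen sites will be reported as undetected.

**Confirmation.** Sites found only on older strains will be checked by competition assays on paired sera. Where a matching monoclonal can be isolated, we will measure its Fab kinetics on both antigens, taking weaker but real vaccine binding as support for recall. To image that binding, we will incubate a threefold molar excess of Fab with antigen for one hour and omit size exclusion.

**Limitations.** Direct evidence for such misses is sparse, purification loss is an untested explanation, and their frequency within a subtype is unknown. If microscope time runs short, we will pilot several horses and retain the older antigens that add sites.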